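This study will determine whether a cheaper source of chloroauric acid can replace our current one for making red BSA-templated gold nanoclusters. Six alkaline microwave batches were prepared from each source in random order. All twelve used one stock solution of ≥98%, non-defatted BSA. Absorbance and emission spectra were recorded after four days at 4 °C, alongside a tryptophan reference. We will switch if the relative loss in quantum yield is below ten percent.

Compare the two gold sources directly, using the batch as the unit of analysis and making no adjustment for the template. Albumin complicates such comparisons when groups differ in protein purity or bound fatty acids, since lower purity and defatting each reduce brightness. Here, a single stock supplied every reaction, so neither can explain a difference between sources. No palmitic acid series is needed.

For each dilute sample, integrate the emission near 650 nm under 280 nm excitation, leaving out the protein band. Compute QY = 0.12 × (I/Ir) × (Ar/A) × (n/nr)². The symbols I, A and n represent integrated emission, absorbance and refractive index, and r identifies tryptophan. Sample ages already match, so storage requires no correction.

Plot all twelve yields. Calculate a Welch 95% confidence interval for the difference in mean log yield, then exponentiate it to obtain the ratio of cheaper to current source. Accept the cheaper reagent if the lower limit exceeds 0.90. If the interval spans that value, report the result as inconclusive.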